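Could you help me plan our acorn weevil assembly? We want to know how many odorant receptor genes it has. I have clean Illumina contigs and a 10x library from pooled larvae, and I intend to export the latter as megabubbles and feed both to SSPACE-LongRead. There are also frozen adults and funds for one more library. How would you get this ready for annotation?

Spend the funds on linked reads from one adult. Your proposed combination can falsely duplicate most BUSCO genes even from clean contigs, making your receptor count unreliable.

Export the new assembly with pseudohap2 and make one of its two files your reference. Then screen for lingering allelic copies by running BUSCO for duplication, looking for stretches at half coverage, and seeing whether length overshoots the adult's k-mer genome size. If these reveal extra alleles, use Purge Haplotigs and screen again. Rescreen after any scaffolding too, then count receptors in the version that passes.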